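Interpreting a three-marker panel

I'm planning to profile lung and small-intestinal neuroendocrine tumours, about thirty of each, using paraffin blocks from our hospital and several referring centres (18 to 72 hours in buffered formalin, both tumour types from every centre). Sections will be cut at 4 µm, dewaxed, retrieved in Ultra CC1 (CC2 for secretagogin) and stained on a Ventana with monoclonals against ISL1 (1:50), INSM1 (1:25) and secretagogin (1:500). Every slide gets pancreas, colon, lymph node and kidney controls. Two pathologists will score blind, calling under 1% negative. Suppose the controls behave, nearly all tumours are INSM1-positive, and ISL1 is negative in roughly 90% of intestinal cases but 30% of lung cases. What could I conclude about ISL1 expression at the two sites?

Fixation time varies fourfold across your blocks, and because formalin cross-linking can mask epitopes, it is worth asking whether some ISL1 negatives are simply overfixed. However, 18 to 72 hours in buffered formalin is a routine range that heat retrieval generally handles well. To create a gap of 60 percentage points, fixation would have to erase nearly all staining in most intestinal tumours while sparing most lung tumours. Every centre supplies both types, so local fixation habits affect both groups, and with a 1% cutoff a somewhat weakened tumour would usually still score positive. Near-universal INSM1 staining also suggests that nuclear antigens are well preserved. Fixation is not a credible explanation for this difference.

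You could conclude that ISL1 protein is detectable much more often in lung than in small-intestinal neuroendocrine tumours in your series, at about 70% versus 10%. That is roughly 21 of 30 against 3 of 30, with approximate 95% confidence intervals of 52 to 83% and 3 to 26%, and Fisher's exact test would give p well below 0.001.

Since INSM1 supports neuroendocrine differentiation in both groups, the ISL1 result reflects a site-associated difference in phenotype. Between these two origins, a positive stain favours lung, with a likelihood ratio of roughly seven. A negative stain favours small intestine more modestly, by about threefold, because nearly a third of lung tumours are also negative.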